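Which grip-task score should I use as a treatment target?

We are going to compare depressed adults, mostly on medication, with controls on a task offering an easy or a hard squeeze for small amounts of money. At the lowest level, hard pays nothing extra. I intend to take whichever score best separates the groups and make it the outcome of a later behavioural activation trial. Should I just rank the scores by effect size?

Before ranking anything, find out who never chooses easy. In some samples on this task, around one depressed patient in four picks hard throughout, about three times the proportion in controls. Those people account for most of the patients' extra hard choices when there is nothing to gain. Your winning score could therefore describe a subgroup while seeming to show that patients in general work more readily. The picture isn't consistent from lab to lab, so see whether it holds in yours.

1. Flag everyone who chose hard on all valid trials, and give the number and percentage in each group.
2. Calculate three scores per person: the proportion of hard choices at low reward, the proportion at high reward, and high minus low. Flagged people necessarily score 1, 1 and 0, so they also flatten their group's response to reward.
3. Estimate the patient–control difference in each score, with a confidence interval, using everybody.
4. Repeat without the flagged people in either group. Watch the estimates and intervals, because a smaller sample can lose significance just through lower power.
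5. Run any symptom correlations both ways as well.

You may find that patients choose hard less at high reward only in step 4. A concealed deficit is the likely reading, given that anhedonia goes with somewhat fewer high-reward hard choices even when nobody is dropped. However, taking more maximum scores out of one group pulls its mean down whatever the truth is, so regard that result as provisional. The two analyses show what depends on the subgroup without telling you which to believe. Nor has it been shown that a mixed model solves this.

If flagged people are scarce, evenly split and make little difference, report the counts and choose your target from the full sample. Otherwise, publish the rates and both analyses, and favour a target whose group difference holds in each.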